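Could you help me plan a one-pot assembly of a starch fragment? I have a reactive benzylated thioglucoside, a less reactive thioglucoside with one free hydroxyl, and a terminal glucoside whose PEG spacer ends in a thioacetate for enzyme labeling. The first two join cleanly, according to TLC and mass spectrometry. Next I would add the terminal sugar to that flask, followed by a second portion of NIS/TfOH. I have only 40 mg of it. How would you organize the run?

Adding the last acceptor and then more promoter is standard one-pot practice, but here it exposes a thioester to a reagent that seeks out sulfur. Despite the long spacer, you could spend your 40 mg and recover very little trisaccharide. Arrange for the promoter to be exhausted before that acceptor arrives.

1. For the first attempt, isolate the disaccharide thioglycoside so that no NIS carries over.
2. Stir it with 4 Å sieves in dry dichloromethane, cool to −78 °C, and add AgOTf (3 equivalents).
3. After five minutes, add p-toluenesulfenyl chloride, strictly 1.0 equivalent.
4. Wait for both the color and the donor spot to disappear, then slowly introduce the terminal sugar (0.9 equivalent).
5. Allow an hour to reach −20 °C, quench with diisopropylethylamine once the acceptor is consumed, and filter.

Start with 5 mg of acceptor and plan on about half the theoretical yield. Experience with such linkers is limited and the explanation is tentative, so confirm the mass and the surviving S-acetyl group. If the activated disaccharide falls apart while waiting, install the sulfur after assembly.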